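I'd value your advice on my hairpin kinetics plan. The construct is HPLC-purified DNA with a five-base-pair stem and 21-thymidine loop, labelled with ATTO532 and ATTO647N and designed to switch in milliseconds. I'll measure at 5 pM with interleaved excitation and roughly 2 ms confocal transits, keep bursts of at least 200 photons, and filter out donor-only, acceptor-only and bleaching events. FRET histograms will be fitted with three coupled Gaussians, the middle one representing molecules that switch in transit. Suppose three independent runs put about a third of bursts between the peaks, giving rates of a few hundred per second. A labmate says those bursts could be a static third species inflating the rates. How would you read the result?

I first ask what switching alone should produce. At roughly 200 per second each way, the chance of a transition during 2 ms is 1 − exp(−0.4), or about a third. That isn't independent proof, since the fit gets its rates from those bursts, but a hairpin switching on the designed timescale must populate the middle.

A static species would be counted as switching and would recur in all three runs. To inflate the rates twofold, though, it would need to supply roughly a fifth of all bursts, carry both working dyes and hold an intermediate distance. I see no good candidate: a poly-T loop offers little alternative pairing, a five-base-pair stem has no long-lived half-open state, and HPLC removes most truncations.

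Could coincident molecules or bleaching fill the gap? At 5 pM, occupancy is roughly a percent or less, and your filters remove bleaching events. With 200 photons, shot noise is only about 0.035 in efficiency, too little to bridge well-separated peaks.

I would read this as real two-state switching at a few hundred per second. Burst variance analysis of your existing photons can answer your labmate: I expect the middle bursts to fluctuate beyond shot noise, which a static species would not.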